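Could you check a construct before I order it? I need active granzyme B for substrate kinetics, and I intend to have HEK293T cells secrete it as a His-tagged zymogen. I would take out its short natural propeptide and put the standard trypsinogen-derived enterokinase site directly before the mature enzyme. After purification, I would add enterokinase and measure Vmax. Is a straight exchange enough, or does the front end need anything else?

The rate you measure will reflect folding, purity and site access as well as the cleavage sequence. In secreted trypsin-family zymogens, it can fall sharply when a new site is used in place of trypsinogen's acidic segment, which is why that segment is normally included upstream. Your activator is enterokinase, however, so the site you are installing is itself the acidic segment. Nothing is missing. Check that cleavage exposes the mature N-terminal isoleucine, plan an untreated control for background, and order the straight exchange as designed.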